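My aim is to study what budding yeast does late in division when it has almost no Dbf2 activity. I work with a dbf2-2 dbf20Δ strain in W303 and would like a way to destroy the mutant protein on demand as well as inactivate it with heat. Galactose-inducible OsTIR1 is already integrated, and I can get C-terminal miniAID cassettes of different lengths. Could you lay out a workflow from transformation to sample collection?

Your workflow needs to begin one step before that transformation. The mutant kinase has so little function to spare that a C-terminal fusion kills dbf20Δ cells on ordinary glucose medium. Choosing one miniAID repeat over three will not save them, and neither will withholding auxin. You should expect no correct transformants by that route.

1. Make a CDC14-TAB6-1 version of your strain by a cross or an integration, and sequence the allele. This is the decisive step. Dbf2 helps free Cdc14 from the nucleolus, and this dominant mutation relaxes the anchoring enough for tagged cells to grow efficiently.
2. Transform that version with 3×miniAID-kanMX and recover colonies at 25°C on YPD containing G418. Verify correct targeting and retention of the dbf2-2 mutations.
3. Test the switch by spotting at 30°C alongside the untagged parent. Use YPD, then 2% raffinose with 1% galactose, then the same sugars with 0.1–0.25 mM indoleacetic acid. The rescue is partial, so good clones grow on the first two and fail on the third.
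4. Store several separate isolates. Record mating type, markers, dbf2-2-3×miniAID::kanMX, dbf20Δ, CDC14-TAB6-1, GAL1-OsTIR1 and whether a normal CDC14 copy is present.
5. Blot samples taken after induction at your working temperature, and pick the collection time from protein loss. Cells can stop multiplying while some kinase remains. Pilot heat plus auxin separately.
6. Use controls that also have the bypass, with matching heat, sugar, auxin and cell-cycle stage. Otherwise you could attribute effects of Cdc14 to loss of Dbf2.
7. Track buds, DNA content and lysis throughout. Depleted cells may split septin rings and bud again, and even untagged cells with the bypass can exit mitosis at up to 35.5°C.

This requirement is established for your genotype in W303. For an untested allele, tag a diploid heterozygous for the bypass and dissect tetrads to see whether tagged spores depend on it.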